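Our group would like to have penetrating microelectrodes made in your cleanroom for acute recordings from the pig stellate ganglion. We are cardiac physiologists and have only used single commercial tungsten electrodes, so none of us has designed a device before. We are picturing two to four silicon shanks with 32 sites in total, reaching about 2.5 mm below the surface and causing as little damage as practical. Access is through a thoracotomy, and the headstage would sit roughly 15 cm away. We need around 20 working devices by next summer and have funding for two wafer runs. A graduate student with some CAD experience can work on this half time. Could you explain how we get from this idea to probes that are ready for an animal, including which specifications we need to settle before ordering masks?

Start by testing insertion in real tissue, then use one wafer run for prototypes and the second for production. Allow nine to twelve months. Your main risks are the tough capsule and cardiorespiratory motion, either of which can snap silicon.

1. Spend the first two months measuring ganglion thickness and surgical clearance, and trying commercial silicon probes in fresh pig ganglia. Measure penetration force with shanks too stiff to buckle, and find out whether you must nick the capsule. If a catalogue probe works well, buying may be cheaper.

2. Settle the geometry. Tips can skate or roll the ganglion, so calculate the buckling load as fixed-free (K = 2), then add a margin over your measured force. Assuming a pinned tip can overestimate that load eightfold. I'd start with four shanks 400 µm apart, each 3 mm long, 80 µm wide and 70 µm thick, with sharp tips. Each should carry about 100 mN, but let your pig measurements set the final thickness. Eight sites per shank at 300 µm pitch cover most of your depth. Choose clusters at 25 to 50 µm pitch if unit isolation matters more than coverage.

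3. Agree on materials with the cleanroom engineer. A conventional choice is silicon-on-insulator wafers, oxide and nitride insulation, and 20 µm platinum sites, coated with PEDOT to reach about 100 kΩ or less at 1 kHz.

4. Design the packaging before ordering masks, since it fixes the bond pads. Use a light polyimide cable with slack so the probe rides with the ganglion, and settle the connector, pinout, reference and insertion handle. Test 15 cm of cable for ECG and motion pickup, moving the headstage closer if necessary.

5. Have your student draw the three or four masks in month three, including narrower shanks and test structures. Staff should review the layout and lead fabrication, as half time is too little to learn both.

6. Fabricate, wire bond and encapsulate in months four to six. Check impedance, shorts, overnight saline stability and insertion into fresh ganglia at realistic angles, then pilot in one or two pigs with your tungsten electrode as a control.

7. Revise and run again in months eight to ten, packaging 35 to 40 probes to get 20 good ones.

Keep the electrical rejects for surgical practice, where early breakage is most likely.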